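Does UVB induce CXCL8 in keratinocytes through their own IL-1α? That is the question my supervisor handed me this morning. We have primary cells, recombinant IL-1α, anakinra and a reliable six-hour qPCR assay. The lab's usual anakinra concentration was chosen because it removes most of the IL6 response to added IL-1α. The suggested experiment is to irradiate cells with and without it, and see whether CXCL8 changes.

That concentration was validated for IL6, but my conclusion concerns CXCL8. If CXCL8 needs far less IL-1α, whatever escapes anakinra could induce it completely, hiding even total dependence. So I will map its six-hour dose-response all the way down to baseline. Then I will take a saturating IL-1α dose, covering what irradiated cells might release, and increase anakinra until CXCL8 induction nearly vanishes without toxicity. Those control wells will accompany the UVB experiment. Unless they show blockade, I will record an unchanged UVB response as inconclusive.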